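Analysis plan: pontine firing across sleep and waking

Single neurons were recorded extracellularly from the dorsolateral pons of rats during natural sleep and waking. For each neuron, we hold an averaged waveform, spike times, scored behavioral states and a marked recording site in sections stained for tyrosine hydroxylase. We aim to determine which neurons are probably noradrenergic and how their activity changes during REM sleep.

Cells will be classified by trough timing relative to the first phase. Total width is unsuitable because ordinary spikes can stretch into the noradrenergic range, and requiring a notch could discard many relevant cells.

All waveforms will be filtered at 0.3–3 kHz and oriented peak upward. From a consistent onset, we will measure D2 to the baseline crossing after the peak and D3 to the following trough. Dividing D3 by D2 cancels uniform stretching, leaving ordinary spikes near 1.5.

Cells above about 1.7 will be candidates. Because this threshold lacks independent validation, an analyst blind to state-related firing will move it to the gap in our ratio histogram. If no gap appears, we will not impose classes.

Candidates located among tyrosine hydroxylase-positive neurons will be termed putative noradrenergic, whether notched or not. All remaining cells will form the comparison group. REM silence is an outcome and will play no part in selection. We will check ratios across states and firing rates, then repeat the analysis with borderline cells reassigned.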